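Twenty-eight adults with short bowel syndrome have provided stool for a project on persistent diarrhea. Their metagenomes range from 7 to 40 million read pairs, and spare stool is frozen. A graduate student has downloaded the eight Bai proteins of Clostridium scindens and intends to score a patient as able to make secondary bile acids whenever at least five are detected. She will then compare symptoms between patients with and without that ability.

1. What will her score actually capture?

It may capture little more than common enzyme families. In these patients, baiA, baiB, baiCD, baiF and baiH can all be found where secondary bile acids are nearly absent. The likely sources are homologs in bacteria without the pathway. Because all five can mislead at once, nearly everyone could pass, and her positive group would mix producers with nonproducers.

2. How should she search and classify instead?

She should build the call around baiE. First, she should add references from uncultured Oscillospiraceae (CAG:103 and UBA11811), Dorea sp. AM58-8 and Eubacterium sp. c-25, plus homologs as decoys. The Oscillospiraceae can supply most gut baiE, so negatives against C. scindens alone are unreliable. Merely lowering the cutoff could admit baiE-like genes from outside complete operons.

Next, she should align to all eight proteins, starting at 80% identity over 30 residues and requiring two independent fragments per gene. Before combining anything, she should examine the sample-by-gene table for genes that persist without the rest.

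A patient is positive with baiE plus baiG or baiI, and she should verify that the widespread five accompany them. A patient lacking baiE, baiG and baiI is negative, however plentiful the others are. Remaining patterns are uncertain and need their alignments inspected. For her two-group comparison, baiE decides, because genuine producers can lack baiG or baiI.

3. How can she check the calls?

Expected fragments are roughly read pairs × carrier abundance × gene length / genome length. Seven million pairs, 0.1% abundance, a 500 bp gene and a 3.5 Mb genome give one fragment, so her shallowest negatives are weak.

The markers have little validation and the cutoffs are suggestions, so she should assay some spare stool, including samples with unsupported baiE. Positives should contain substantial deoxycholic and lithocholic acids, and negatives mostly primary bile acids. Unconjugated primary bile acids show only bile salt hydrolase activity.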